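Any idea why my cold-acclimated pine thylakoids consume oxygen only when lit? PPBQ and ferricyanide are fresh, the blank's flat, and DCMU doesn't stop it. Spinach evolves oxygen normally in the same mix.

Most likely it's the pine's own light-driven oxygen uptake around PSI, possibly through flavodiiron proteins, which spinach lacks. It strengthens with cold acclimation and can mask evolution despite PPBQ and ferricyanide. It continues with DCMU, probably fed by already reduced plastoquinone.

Starve it of oxygen. Bubble the mix with nitrogen to zero, add thylakoids in darkness, and bubble back to zero (about 10 seconds). Seal without bubbles and illuminate promptly. Use the early slope as a net rate, since evolved oxygen feeds uptake again, and treat all samples alike. A higher trace than in air confirms oxygen-dependent interference. Subtracting a DCMU trace is unreliable because DCMU also cuts the uptake's electron supply.

Chlorophyll-sensitised photo-oxidation of lipids, resins and phenolics is also possible. Boil an aliquot for five minutes, cool it and rerun in air. Persistent uptake points to pigment photochemistry, while its loss suggests a protein. Also add some prep supernatant to spinach thylakoids, where inhibition would reveal soluble contaminants.

If either test is positive, wash two or three times in buffer with 0.2% fatty-acid-free BSA. Next time, grind cold in dim light with about 10% PEG 4000 and 2% PVPP, and keep ascorbate out of the final washes. Use red light at the lowest intensity that saturates evolution.

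If purging reveals no evolution, try DCPIP reduction at 600 nm, with and without 10 µM DCMU, and check needle Fv/Fm. A low value that recovers over a few days indoors would indicate real winter downregulation.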